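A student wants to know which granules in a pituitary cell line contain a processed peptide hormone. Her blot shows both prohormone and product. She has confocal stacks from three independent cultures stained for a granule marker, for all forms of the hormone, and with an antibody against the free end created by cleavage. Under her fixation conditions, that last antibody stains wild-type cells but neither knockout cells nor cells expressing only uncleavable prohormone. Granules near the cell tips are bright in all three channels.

The right analysis follows from what produces each signal. Let a granule hold an amount P of precursor and C of cleaved product. After background correction and ideal scaling, an antibody against all forms reports T = P + C.

An antibody against a segment removed during processing would report S = aP, where a is the fraction of that segment accessible in the fixed cell. Estimating product by subtraction would then give T − S = C + (1 − a)P.

The second term is precursor hidden by its conformation or a binding partner. It can make a granule appear full of product even when C is zero, and a denaturing blot says nothing about a. Anyone relying on that subtraction must therefore stain cells with precursor but no detectable product, and leave the form unassigned if the mismatch remains.

This student's antibody, however, recognizes the end created by cleavage. Its signal is N = bC, where b reflects accessibility and detection efficiency. P does not appear, as the unstained cells with uncleavable prohormone confirm, and the knockout excludes unrelated targets. Hiding an epitope on the precursor cannot produce this signal. She needs no further control for subtraction and can proceed with ordinary localization.

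1. She checks that acquisition settings match and that the granules are not saturated.
2. She sets the background for the cleaved-end channel from her existing negative cells.
3. She outlines each cell's cytoplasm, excluding the nucleus, and identifies marker-positive granules with signal above that background.
4. She calculates Pearson's correlation between the cleaved-end stain and the granule marker in three dimensions.
5. She averages within each culture and reports the mean and spread across the three cultures.

She can conclude that the granules at the tips contain processed hormone, because she has detected it directly. They may contain some prohormone as well, which does not alter that answer.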